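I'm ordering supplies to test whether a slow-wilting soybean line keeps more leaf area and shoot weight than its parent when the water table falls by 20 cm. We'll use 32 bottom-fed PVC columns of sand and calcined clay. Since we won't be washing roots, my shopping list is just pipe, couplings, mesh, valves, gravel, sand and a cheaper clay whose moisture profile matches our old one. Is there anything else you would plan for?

Buy polyethylene sleeving as well, and fit it in each column and border pot, with the lower end open so the medium contacts the mesh. It matters even without root washing, because unsleeved soybeans can end up dwarfed and shallow-rooted, controls included. Nobody has established why, or how widely this applies. To go without, first verify that replicated bare columns match sleeved ones for shoot weight and root depth.

Hold off on the bulk clay order until soybeans have matured healthily in a sample. Matching moisture profiles cannot tell you whether it will spot leaves or kill plants.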